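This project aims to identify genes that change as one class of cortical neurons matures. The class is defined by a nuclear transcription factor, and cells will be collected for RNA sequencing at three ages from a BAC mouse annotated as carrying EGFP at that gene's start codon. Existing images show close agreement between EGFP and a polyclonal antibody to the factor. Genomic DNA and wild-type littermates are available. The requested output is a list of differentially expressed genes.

Cell identity will be settled before sequencing, because EGFP in unrelated neurons could make shifts in cell mixture look like maturation. The existing images cannot exclude this, since the antibody might bind a native fragment left fused to EGFP.

We will compare the stain's subcellular location between genotypes in single confocal planes at normal and raised gain. We will also sequence from the 5′ untranslated region into EGFP and compare the translation with the immunogen. Any fusion will be expressed in cultured cells and stained alongside plain EGFP.

If the reporter lacks the epitopes and staining matches wild type, the overlap will stand. If the antibody binds the reporter, we will substitute an independent class marker, M. At each age we will calculate the count ratios N(X+ and M+)/N(X+) and N(X+ and M+)/N(M+), where X is the factor in wild types and EGFP in transgenics, including a stage when native expression changes.

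Expression changes will be attributed to this class only across ages where both ratios agree between genotypes, and only at the population level.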